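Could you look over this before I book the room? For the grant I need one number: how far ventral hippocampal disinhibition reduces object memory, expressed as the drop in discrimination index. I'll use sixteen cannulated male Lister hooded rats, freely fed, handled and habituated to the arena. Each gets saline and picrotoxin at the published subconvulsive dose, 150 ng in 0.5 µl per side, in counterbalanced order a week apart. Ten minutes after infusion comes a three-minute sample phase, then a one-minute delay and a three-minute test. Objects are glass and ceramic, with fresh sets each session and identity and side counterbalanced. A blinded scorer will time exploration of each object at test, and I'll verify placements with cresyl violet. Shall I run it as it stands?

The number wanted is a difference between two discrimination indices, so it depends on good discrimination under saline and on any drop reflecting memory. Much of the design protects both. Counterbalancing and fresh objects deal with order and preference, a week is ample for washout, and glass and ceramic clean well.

The dose is the part taken on trust. Picrotoxin weakens inhibition in a region prone to seizures, and subconvulsive describes what was seen in someone else's animals. It gives no margin of safety for these rats, and activity short of a convulsion could disturb exploration without a scorer of object times recognising it.

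Reasoning shows only that this is possible. The evidence that it happens is experimental, and so far limited: 150 ng per side can cause wet dog shakes in most rats, occasional full seizures and reduced sample exploration, even without aversive stress. The same can occur at 100 ng. Other laboratories see no such signs, and seizures are not established as the cause of poorer discrimination, so this needs checking locally.

Do not run it as it stands. Pilot about four rats with saline and ascending doses of, say, 50, 100 and 150 ng per side on separate days, stopping when signs appear. Score shakes, facial twitching, wild running and convulsions for at least 30 minutes after infusion, and time object exploration during sampling. Use the highest dose that leaves both measures like saline, and keep both in the main experiment. If either then differs between treatments, report the paired drop as impaired novelty preference with that confound named.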